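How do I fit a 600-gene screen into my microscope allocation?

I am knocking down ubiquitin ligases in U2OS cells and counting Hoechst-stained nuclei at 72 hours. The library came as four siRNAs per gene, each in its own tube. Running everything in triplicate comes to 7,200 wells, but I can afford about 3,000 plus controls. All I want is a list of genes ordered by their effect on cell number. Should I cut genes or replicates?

Best answer: Keep all the genes, put each gene's four siRNAs in the same well, and run the screen twice. That takes 1,200 wells.

Your largest error will be the off-target activity of each sequence, which comes back every time you transfect it. Triplicates mostly measure that bias more precisely. Separate wells may not help either, since a pool can score genes as reproducibly as the mean of its four members. The likely reason is that each sequence's side effects are diluted while all four attack the intended transcript.

1. Mix the siRNAs equally, keeping the total at your usual single-siRNA dose. For 20 nM, use 5 nM of each.
2. Perform two independent transfections and plot one against the other. If they agree well, a third adds little.
3. Convert counts to y = log2(count + 1). On each plate, calculate z = (y − median)/(1.4826 × MAD), taking the median and the median absolute deviation (MAD) from its library wells. This assumes most of those genes barely affect growth.
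4. Average the two z values for each ligase and sort.
5. Use leftover wells for different sequences, one per well, starting with the strongest candidates. An off-target hit can appear in both duplicates, so their agreement does not validate it.

The support for pooling is narrow, and some labs have done better with singles, so check it in your U2OS cells. Run a subset both ways with equal replication, and correlate each format's scores with a reference made by averaging another vendor's siRNAs. Expect low correlations, and bootstrap over genes to judge the gap. Stay with pools unless singles are clearly ahead. If you later want seed analysis, that will need individual wells.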